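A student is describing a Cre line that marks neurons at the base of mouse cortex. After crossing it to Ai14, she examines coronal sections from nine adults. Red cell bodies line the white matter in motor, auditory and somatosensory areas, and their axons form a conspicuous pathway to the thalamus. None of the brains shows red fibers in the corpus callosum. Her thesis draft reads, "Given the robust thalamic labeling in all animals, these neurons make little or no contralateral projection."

**Question 1. Does the thalamic labeling justify her sentence?**

It does not. It establishes that the reporter reveals densely packed axons, but the same label can completely miss thin or scattered ones. Looking in the opposite cortex would not settle the matter either, since both hemispheres are red and arriving branches resemble local ones. All nine mice share these limitations, so their agreement offers no protection.

**Question 2. What experiment should she perform?**

Above all, she needs a strong label that starts on only one side. She can inject 200 nL of AAV2-CAG-Flex-ArchT-GFP into one hemisphere as a starting point and allow three to four weeks for expression. This Cre-dependent, membrane-bound green label is distinguishable from tdTomato.

She should test several source areas in separate mice, because results can vary by area. She should include large injections and read each outcome against injection size, as small injections can miss a real pathway.

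Next, she should image serial sections through the callosum and the opposite cortex, starting at the mirror image of the injection site. Branches can be detectable in the target even when no crossing fiber is found. Finally, she must verify that green somata are tdTomato-positive and restricted to the intended layer and hemisphere, so that the axons belong to her population.

**Question 3. What may she conclude?**

At present she may write, "The reporter revealed no callosal axons, but a contralateral projection remains possible." If the virus also reveals none, she should specify the areas and injection sizes. Reconstructing single axons labeled with biotinylated dextran amine would strengthen that negative. Finding green contralateral branches would establish a projection, though not the fraction of neurons contributing. Evidence on how often reporters miss pathways is thin, so she must check her own line.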